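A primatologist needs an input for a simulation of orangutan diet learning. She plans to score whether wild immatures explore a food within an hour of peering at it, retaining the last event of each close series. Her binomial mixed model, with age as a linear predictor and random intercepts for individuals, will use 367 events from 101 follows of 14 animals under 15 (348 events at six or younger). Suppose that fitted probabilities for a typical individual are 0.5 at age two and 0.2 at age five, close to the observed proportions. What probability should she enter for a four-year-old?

The number begins as a peering event. Keeping only the last event in a close series discards the earlier ones, which prevents one exploration from being counted repeatedly and makes the result a probability per series. Scoring then leaves out exploration after the hour and includes any that would have happened anyway. The estimate therefore describes exploration following peering, without isolating how much peering caused.

The scores next enter the regression, where the 19 events from animals older than six have extra leverage. To invent the trend, they would have to impose a steep decline on 348 younger events that showed none. Yet the observed proportions at two and five already match the fit, so the decline is present in the well-sampled range. The older animals could adjust the slope slightly, but a prediction bracketed by those ages should barely move.

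Finally, the model is linear in log odds, which are 0 at age two and −1.39 at age five. The slope is −0.46 per year, giving −0.92 at age four. Converting back, she should enter about 0.28 as the probability that a typical four-year-old explores the food within an hour of a peering series ending.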